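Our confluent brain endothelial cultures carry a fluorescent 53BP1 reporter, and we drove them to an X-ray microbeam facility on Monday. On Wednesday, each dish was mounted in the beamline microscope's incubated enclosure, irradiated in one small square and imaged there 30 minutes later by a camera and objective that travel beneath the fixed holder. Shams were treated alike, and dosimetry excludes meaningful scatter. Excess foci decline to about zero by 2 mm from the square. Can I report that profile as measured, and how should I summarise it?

Bystander damage in a confluent sheet appears to spread through a relay, sustained partly by messengers that collect just above the cells. Carrying a dish between exposure and readout can therefore lower distant damage, probably by mixing those messengers away.

Your dishes stayed in a fixed holder throughout that interval. The drive came two days before there was any radiation signal to disturb, so you can report the profile as measured.

Choose one foci threshold for calling a nucleus positive and apply it to every image. Group nuclei by distance from the edge of the square, for example in 0.25 mm bins. For each dish and bin, calculate 100 × positive nuclei / total nuclei, then take away the matching sham percentage. Plot the mean excess against distance, with confidence intervals based on independent cultures.

Say that the excess became indistinguishable from background at about 2 mm, at 30 minutes and with this reporter. There is no reason to call it a transport underestimate or to add a group of moved dishes.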